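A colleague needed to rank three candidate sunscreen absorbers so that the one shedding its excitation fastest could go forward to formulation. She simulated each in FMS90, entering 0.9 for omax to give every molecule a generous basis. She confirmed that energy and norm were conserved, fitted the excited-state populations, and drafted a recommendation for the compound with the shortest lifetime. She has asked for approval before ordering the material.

The order should wait for new runs. Besides capping a back-propagated child's overlap with existing functions, omax sets the overlap that child must exceed with its parent at the spawning point. Demanding 0.9 can eliminate useful spawns and inflate each lifetime by a different amount, possibly changing the winner. Conservation checks cannot detect this. She should repeat the same initial conditions at 0.5, rank those lifetimes, and check that the ranking survives at 0.4 and 0.6. Dropping to 0.1 would be no remedy, since useful children would then be refused as duplicates.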